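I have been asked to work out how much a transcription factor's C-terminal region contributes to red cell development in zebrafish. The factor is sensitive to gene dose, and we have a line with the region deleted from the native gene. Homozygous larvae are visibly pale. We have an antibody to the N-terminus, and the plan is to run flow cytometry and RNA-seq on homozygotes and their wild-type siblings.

Pale larvae tell me that the region matters, but I cannot size its contribution without knowing how much protein they make. If the region helps repress its own gene, they could have two or three times the normal amount, hiding part of the defect.

I will obtain a null line now and cross its carriers to deletion carriers. That gives a quarter each of Δ/−, +/−, Δ/+ and +/+, while a parallel incross supplies Δ/Δ.

Before making libraries, I will stain stage-matched cells for the factor and calculate R = (mutant − null)/(wild type − null) from geometric mean fluorescence. Whichever of Δ/− and Δ/Δ lies nearest one becomes my main comparison with wild type. I will phenotype both, keeping +/− to show what losing a copy does alone. Less protein and worse anemia in Δ/−, with nearly normal +/− siblings, would support compensation.

The evidence for this comes from one mouse factor, so my staining has to decide. If abundance is unchanged, homozygotes will do.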